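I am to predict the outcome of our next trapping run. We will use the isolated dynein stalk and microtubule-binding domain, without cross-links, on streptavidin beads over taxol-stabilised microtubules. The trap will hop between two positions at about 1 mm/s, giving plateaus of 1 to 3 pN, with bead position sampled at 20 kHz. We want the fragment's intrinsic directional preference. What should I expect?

I notice that I would label each event by its final load and ignore the very fast approach to it. That assumes the approach leaves no trace. Yet anything with several internal states can be left in a different one by a sudden change than by a gradual one, and then survive for a different time.

For us, the approach is a hop that can load the bond at up to 25,000 pN/s. General reasoning won't tell me which direction suffers. It is a particular fact about this fragment that jumps raise the forward release rate, while backward rates match those from slow pulling. The spike is only the suspected reason. So I expect a convincing forward bias, which I could easily mislabel as intrinsic. Dropping the earliest releases wouldn't help if the surviving bonds had been altered too.

I need slow ramps before assigning any preference to the protein, because jumps can create one that ramps don't show. I'll park the trap at 0.025 pN/nm and drive the stage back and forth at 225 nm/s, rejecting any rebinding before the bead returns to centre. I'll fit the last 200 ms before each rupture for the actual loading rate, then multiply by the rupture-force density and divide by the surviving fraction to get release rates. I expect ruptures a little above 1 pN both ways. I'll overlay the ramp and hop rates for each direction, and call the asymmetry protocol dependent if they diverge.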